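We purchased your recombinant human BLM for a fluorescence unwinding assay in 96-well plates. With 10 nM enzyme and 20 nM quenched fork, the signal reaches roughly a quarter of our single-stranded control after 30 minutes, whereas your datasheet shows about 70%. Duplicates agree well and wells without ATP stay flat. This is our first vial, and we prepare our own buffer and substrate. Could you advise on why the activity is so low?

The likeliest cause is a difference between your buffer or fork and the datasheet conditions. BLM is sensitive to salt and excess free magnesium, so match those conditions, using fresh ATP and DTT. Include 0.1 mg/mL BSA and use non-binding plates to limit adsorption.

Your fork should have a single-stranded 3′ arm and ideally a duplex of about 20 bp. An early plateau suggests reannealing, so try a tenfold excess of unlabelled strand complementary to the quencher strand's duplex region, added with ATP.

On one plate, compare both buffers at 10, 20 and 40 nM BLM, with and without capture strand. If activity stays low, please send us the lot number, storage history, fork design and traces so we can investigate the vial.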